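A fly anatomist who sees the same brightly labelled neuron in many brains naturally assumes that this is its true shape. Yet the genetic line supplying the label can apparently stunt the branches, possibly because it is toxic. Brightness shows that you can see what is there. Whether the label changed what is there is another question, for any living specimen.

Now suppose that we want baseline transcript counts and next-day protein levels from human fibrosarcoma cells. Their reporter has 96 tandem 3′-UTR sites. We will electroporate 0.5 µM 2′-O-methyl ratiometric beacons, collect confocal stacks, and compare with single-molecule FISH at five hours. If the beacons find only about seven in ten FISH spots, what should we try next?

You will be tempted to add more probe. But our beacon is the anatomist's label, and expression is the neuron's shape. We could chase a better picture and end up describing a changed cell. Here the distortion is upward, so we would overstate the baseline. We also have an easy option, which is to adjust the dose.

In these cells, 1.6 µM or more increases both mRNA and protein by 24 hours, probably through transcript stabilisation, although some other cells are unaffected. Meanwhile detection is already flat from about 0.4 µM. So next, run two-colour FISH on the same transcript. Even that agrees with itself only about three times in four, which would put your beacons near the ceiling. Stay at the lowest plateau dose, around 0.4–0.8 µM. Then test expression in its own experiment, using quantitative RT-PCR and flow cytometry at 24 hours against cells electroporated without probe.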